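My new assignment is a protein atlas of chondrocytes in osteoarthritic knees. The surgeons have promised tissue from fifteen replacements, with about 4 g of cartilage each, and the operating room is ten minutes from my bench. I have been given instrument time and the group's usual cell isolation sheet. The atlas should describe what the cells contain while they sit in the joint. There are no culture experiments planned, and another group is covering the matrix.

What worries me is the night in collagenase. Living cells will respond to it by piling up HMOX1 and cholesterol synthesis enzymes and losing FOXO1 and FOXO3. Hundreds of atlas entries could be off, and more donors would just repeat the bias. Could I shorten the digest and stop translation? Degradation and signaling would carry on, costing me the short-lived proteins. Since viability is irrelevant, I should stop the cells while they are still in their matrix.

I will have cold 0.1% paraformaldehyde waiting, and fix about 1.5 g of fragments immediately after dissection for 2 hours at 4°C. I must not grab the 4% bottle, which could make both digestion and extraction harder.

After washing in PBS, I will use 0.1% pronase for 1 hour, followed by 0.1% type I collagenase overnight on the shaker. Both run at 37°C in high-glucose DMEM containing 10% fetal bovine serum, 200 U/mL penicillin-streptomycin and 40 U/mL nystatin. The released cells go through a 100 µm mesh, down at roughly 300 × g for 5 minutes, and through thorough PBS washes. I will snap-freeze them and bank them at −80°C.

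My lysis buffer will be 5% SDS with 50 mM triethylammonium bicarbonate, protease inhibitors and nuclease. I will reduce, alkylate and acidify, then trypsinize on S-Trap columns (1:10 by weight, 47°C, 2 hours). Data-independent acquisition should reach about 7,000 proteins.

The first several knees will double as my check. A matching portion gets fixed after digestion, so that fixative exposure is shared. I will call differences at 1.5-fold with Benjamini-Hochberg adjusted P below 0.05, from paired tests on log2 intensities. I expect early fixation to retain BNIP3 and CDKN1C, with much less HMOX1, NOS2 and MMP3. Failing that, I will look for delays and mince finer to improve penetration.

The atlas must say that it approximates the native state, since I have no undigested proteome as a benchmark and surface proteins may still be cleaved.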